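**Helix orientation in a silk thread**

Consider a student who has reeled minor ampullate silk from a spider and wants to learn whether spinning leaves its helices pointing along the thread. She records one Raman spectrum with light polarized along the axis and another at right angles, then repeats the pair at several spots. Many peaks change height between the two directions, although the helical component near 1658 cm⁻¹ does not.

Such spectra arise because each vibration scatters according to its orientation relative to the light, and overlapping vibrations add their intensities. A band's contrast, P = (I∥ − I⊥)/(I∥ + I⊥), is therefore an intensity-weighted average. Near 1658 cm⁻¹, axial α-helices contribute about +0.7 and axial 3₁-helices about −0.7. An aligned mixture can thus yield zero, just as disorder does.

To distinguish these possibilities, the student must also measure 1266, 1241 and 1416 cm⁻¹. She fits the two spectra together across 1150–1750 cm⁻¹, preserving their relative scale and allowing only peak heights to differ. Repeated spots and refits supply the uncertainty in each P.

Definite contrast at 1266 and 1416 cm⁻¹ implies oriented helices, probably of both forms. Contrast at 1241 cm⁻¹ is insufficient by itself, because β-sheets scatter there too. Random orientation becomes a reasonable description only when every helical band lies close to zero with little uncertainty.

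Cancellation has little direct documentation and should be tested in each silk. Polarized infrared near 1265 cm⁻¹ offers an independent check on orientation.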